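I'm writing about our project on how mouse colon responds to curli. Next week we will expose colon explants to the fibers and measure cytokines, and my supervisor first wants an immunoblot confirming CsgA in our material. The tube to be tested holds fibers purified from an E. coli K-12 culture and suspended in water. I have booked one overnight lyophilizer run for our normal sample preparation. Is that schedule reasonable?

Yes, keep your booking. Repeating the acid and drying cycle three times matters when curli is extracted from intestinal tissue, where it can otherwise remain stuck in the well. Your fibers were purified from culture and have not touched the explants.

Pellet an aliquot, suspend it in 90% formic acid under a fume hood, freeze it, and dry it once on an acid-compatible lyophilizer. Add SDS sample buffer and run it straight away beside an untreated aliquot. An acid-dependent anti-CsgA band around 15–17 kDa gives the confirmation you need.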